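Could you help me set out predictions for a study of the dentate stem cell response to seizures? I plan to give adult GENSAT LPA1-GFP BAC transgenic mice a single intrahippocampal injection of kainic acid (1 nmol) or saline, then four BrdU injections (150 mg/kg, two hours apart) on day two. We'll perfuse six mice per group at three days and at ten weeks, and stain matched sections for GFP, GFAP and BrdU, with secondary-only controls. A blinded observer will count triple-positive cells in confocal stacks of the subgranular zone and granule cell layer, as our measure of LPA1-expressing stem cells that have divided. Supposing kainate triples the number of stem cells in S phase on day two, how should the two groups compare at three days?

At three days, expect roughly three times as many GFP/GFAP/BrdU triple-positive cells in the kainate group as in the saline group.

BrdU marks cells that are making DNA while it is available. Four injections two hours apart cover roughly eight hours of day two, so tripling the number of stem cells in S phase should approximately triple the labelled population. By perfusion about a day later, most of those cells will have completed a division, but there won't have been enough further rounds to dilute the label away. Counts should be low after saline, because most radial stem cells are quiescent.

The ratio needn't be exactly three. If kainate favours divisions in which both daughters keep GFAP, it will be somewhat higher, while death of labelled cells would lower it. Kainate-treated cells may also look more reactive, with thicker and more branched processes.

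One might wonder whether a BAC reporter faithfully follows the native LPA1 gene. To overturn this prediction, though, GFP would have to miss most dividing stem cells in one group, or appear in many other dividing GFAP-positive cells within your counting region. This line is an established marker of dentate stem cells, both groups carry the same transgene, and GFP is stable enough to persist across the day between labelling and perfusion. A modest mismatch with the receptor would matter for mapping LPA1 protein, but your comparison uses GFP to identify the cells, alongside GFAP and position, and would change little.

Count the same rostrocaudal levels relative to the injection site and treat each mouse as one observation. With six per group, a difference of about threefold should stand out against ordinary variation between animals.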